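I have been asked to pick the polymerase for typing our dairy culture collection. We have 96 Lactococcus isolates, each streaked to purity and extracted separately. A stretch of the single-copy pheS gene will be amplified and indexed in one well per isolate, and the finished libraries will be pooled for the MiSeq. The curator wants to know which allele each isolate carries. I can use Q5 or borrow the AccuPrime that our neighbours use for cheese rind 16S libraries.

My first choice is Q5, since alleles may differ by one base and I want few copying errors. Is there any reason to look beyond fidelity here?

There would be for the rind libraries. In a mixed community, an incomplete product can anneal to a relative's gene and be finished as a chimera, and a fidelity rating does not tell me how often that happens. It requires different, related templates in the same reaction, though. Each of my wells contains one pure isolate with one copy of pheS per genome. A strand that changes templates lands on the same sequence it left. The different alleles meet only in the final pool, after the library PCRs are over.

So I have no need for a mock community comparison of enzymes. I will use Q5 with its recommended conditions, include a no-template control, and check for a band of the right size. After sequencing, I will take the consensus for each well and match it against the known alleles as usual.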